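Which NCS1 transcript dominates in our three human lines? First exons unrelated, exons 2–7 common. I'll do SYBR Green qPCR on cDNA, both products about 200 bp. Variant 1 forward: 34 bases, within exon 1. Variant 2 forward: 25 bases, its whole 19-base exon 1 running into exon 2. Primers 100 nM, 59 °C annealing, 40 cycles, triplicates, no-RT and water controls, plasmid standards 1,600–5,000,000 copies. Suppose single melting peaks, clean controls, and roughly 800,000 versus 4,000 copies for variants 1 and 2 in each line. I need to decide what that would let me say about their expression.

The apparent ratio is 200 to 1, with both values inside the standard range, so overturning the ranking would require an enormous bias.

One candidate is cross-priming. The variant 2 primer shares only its last six bases with variant 1, far too few for efficient priming at 59 °C and 100 nM. Any rare mispriming would inflate variant 2, making the true dominance of variant 1 greater still.

Another is incomplete reverse transcription, which plasmid standards cannot reveal. The variant 2 primer needs cDNA reaching essentially the transcript's 5′ end, so some undercounting is plausible. However, both assays require extension through the same shared exons into exon 1. A difference of a few fold is conceivable, but selectively losing 99.5% of variant 2 is not likely. Differences in primer efficiency are handled by each assay's own standard curve.

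The result would therefore support variant 1 as the dominant transcript of the two in all three lines, by roughly two orders of magnitude. Variant 2 would be detectable at low abundance, about 0.5% of their combined signal. That percentage is an approximate cDNA measurement and does not establish the protein ratio.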